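An assay overlooks activity when its signal also depends on a second event.

Enzymes that activate amino acids are often tested by an isotope exchange that requires the reaction to reverse. A working enzyme can score zero, probably because it runs almost exclusively forwards.

Likewise, DNA cutting in fission yeast is often scored by cell death. Near a dispensable chromosome end, cells can rebuild the tip and survive, so an efficient nuclease appears idle despite cutting its target.

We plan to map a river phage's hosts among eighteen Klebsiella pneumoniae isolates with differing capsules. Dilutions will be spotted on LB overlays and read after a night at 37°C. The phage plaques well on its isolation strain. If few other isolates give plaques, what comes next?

Here the second event is visible spread through a lawn, which replication may no more guarantee than activation guarantees reversal, or cutting death. Hosts could be mislabelled resistant. In Acinetobacter baumannii, phages giving blank lawns or clearing alone can multiply in broth, for reasons unknown. For Klebsiella this is a suspicion to test, since the discrepancy can run the opposite way in Salmonella.

1. Add 10^4 PFU/ml phage to triplicate, freshly diluted broth cultures of each plaque-free isolate.
2. Set up phage-only, bacteria-only and known-host controls.
3. Grow for three days, transferring 1:100 daily.
4. Titre filtrates on the isolation strain, since growth curves can also miss replication.
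5. Accept titres staying well above carryover, with clean controls, and list liquid results separately.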